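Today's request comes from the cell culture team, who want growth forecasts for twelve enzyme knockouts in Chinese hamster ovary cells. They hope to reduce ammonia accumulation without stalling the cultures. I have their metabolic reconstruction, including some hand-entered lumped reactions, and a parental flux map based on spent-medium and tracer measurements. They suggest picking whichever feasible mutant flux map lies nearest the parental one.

I must define "nearest" carefully. Whoever entered those reactions could have halved every coefficient, doubling the fluxes and making them costlier to alter. Any plain sum of flux differences inherits that arbitrary choice, and so might my viability calls.

Coefficient times flux stays fixed. I will therefore make all reactions one-way by splitting reversible ones, then total that product over each internal metabolite's producers to get its turnover. For each knockout, I will minimize summed absolute turnover changes from the parent, keeping mass balance and bounds, and report the resulting biomass flux.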